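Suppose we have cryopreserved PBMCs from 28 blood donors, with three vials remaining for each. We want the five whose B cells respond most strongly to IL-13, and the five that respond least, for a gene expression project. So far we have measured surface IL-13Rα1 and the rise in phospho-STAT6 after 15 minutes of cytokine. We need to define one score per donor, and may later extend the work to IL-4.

Begin with what produces the signal. Let F be a donor's amount of full-length IL-13Rα1, and T the amount of IL-13Rα1-LOR1a, an isoform with a shortened cytoplasmic tail. Surface staining sees F + T. Both forms also support STAT6 phosphorylation, T roughly half as well as F. Yet T induces many target genes poorly and antagonizes F.

Thus T contributes to our existing measurements while working against the response we want. Because T/F varies among donors, ordering by pSTAT6 need not order by function, however precise the measurement. We must score a later product, such as CD23.

Next consider its baseline. Starting CD23 differs widely between people and declines quickly in culture. Subtracting a day-zero value would mix induction with that decline, whereas subtracting an untreated culture of the same age isolates the cytokine's effect. The procedure follows:

1. Thaw the PBMCs and purify B cells by negative selection.
2. Pilot several doses at 24 and 48 hours on a few donors. If almost every cell turns positive, reduce the dose or use background-subtracted median CD23 fluorescence.
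3. Split each donor's cells between medium and IL-13, taking 20 ng/mL for 24 hours as the default.
4. Stain for viability, CD19 and CD23. Among live B cells, calculate **D = %CD23-positive with IL-13 − %CD23-positive in medium**, and rank on D.
5. Measure 30-minute pSTAT6 in a separate aliquot and plot it against D. Strong phosphorylation with small D suggests a downstream defect. When both fail, the cells may simply be unhealthy.
6. Confirm the ten chosen donors from another vial.
7. Investigate discordant donors by isoform-specific RT-qPCR for both transcripts, using RNA taken at the CD23 harvest because their ratio drifts.

This argument rests on limited donor evidence, and D is not an established predictor of IgE secretion or allergy. IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, so its mismatch may be smaller and needs its own pilot and plot.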